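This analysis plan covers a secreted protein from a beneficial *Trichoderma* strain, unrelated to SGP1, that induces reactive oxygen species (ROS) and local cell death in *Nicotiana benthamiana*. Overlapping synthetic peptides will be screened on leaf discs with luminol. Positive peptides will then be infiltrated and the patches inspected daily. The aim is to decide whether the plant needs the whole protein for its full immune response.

Retest any ROS-positive peptide that fails to kill at 1, 10 and 50 µM as a His-tagged maltose-binding protein fusion of identical residues. Infiltrate it at 1 µM beside carrier purified the same way. A green peptide patch cannot show that more protein is needed, because some SGP1-family segments kill visibly only when fused. Whether other families behave this way is unknown, so this comparison will be our own check. If the fusion alone kills, we will map death with fusions and retain peptides for ROS.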